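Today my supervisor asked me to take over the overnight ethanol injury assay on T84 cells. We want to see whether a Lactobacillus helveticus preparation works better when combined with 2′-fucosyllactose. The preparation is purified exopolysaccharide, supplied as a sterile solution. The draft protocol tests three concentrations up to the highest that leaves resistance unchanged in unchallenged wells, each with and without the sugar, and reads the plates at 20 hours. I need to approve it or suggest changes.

Lactobacilli, an oligosaccharide and an overnight reading make me think about inoculum. With live bacteria, I would titrate under challenge around 10⁵ cfu/mL, since they multiply in the well and a dose that looks harmless can abolish joint protection. But this is sterile, purified polysaccharide. Nothing will grow or ferment the sugar, so the concentration I pipette sets the exposure. I'll approve the three concentrations as drafted, include ethanol-only and sugar-plus-ethanol controls, normalize each well to baseline, and compare the combination's benefit with the sum of the separate benefits.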